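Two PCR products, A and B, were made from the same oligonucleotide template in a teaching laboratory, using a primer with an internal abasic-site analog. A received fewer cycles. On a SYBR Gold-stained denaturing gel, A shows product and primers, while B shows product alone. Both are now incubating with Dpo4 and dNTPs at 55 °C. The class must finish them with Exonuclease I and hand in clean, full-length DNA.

**Which sample can receive exonuclease directly?**

Only B can, because its PCR left no detectable primers.

**Why might the same treatment fail for A?**

Cooling to 37 °C lets its primers pair weakly, and Dpo4 can lengthen them before digestion finishes. The resulting dimers withstand a nuclease specific for single strands.

**What should happen to A instead?**

Column-purify it straight from 55 °C to eliminate Dpo4 and nucleotides, then digest in 1X ThermoPol buffer. How much dimer would otherwise form is uncertain, so confirm by electrophoresis that no short products have appeared.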